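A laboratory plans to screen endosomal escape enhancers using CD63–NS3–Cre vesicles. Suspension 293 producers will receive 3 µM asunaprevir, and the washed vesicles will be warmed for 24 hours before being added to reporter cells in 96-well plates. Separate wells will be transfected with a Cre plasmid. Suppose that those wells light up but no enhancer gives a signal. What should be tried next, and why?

Model answer: A broken reporter is the obvious suspect, but the plasmid wells exclude it. What remains unverified is a shared reagent whose activation is blocked at first and presumed to happen later. Such deferred steps can fail once the material has left the setting in which they normally occur, and every condition in a screen then inherits the same defect.

The shared reagent here is the vesicle stock, and the deferred step is the release of Cre. It is a known property of this system, with no established explanation, that Cre packaged under asunaprevir remains nearly all anchored, and that up to 72 hours of warming does not help. Useful enhancers could be rejected because there was almost no soluble Cre to let out.

Before trying more compounds, the laboratory should remake the stock without asunaprevir. Unchecked cleavage appears gradual enough for cargo to be both packaged and liberated. Vesicles should be collected at 48 hours, purified at 4°C and left unwarmed. A blot beside the old stock should show a stronger free Cre band, and the screen should be repeated once it does.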